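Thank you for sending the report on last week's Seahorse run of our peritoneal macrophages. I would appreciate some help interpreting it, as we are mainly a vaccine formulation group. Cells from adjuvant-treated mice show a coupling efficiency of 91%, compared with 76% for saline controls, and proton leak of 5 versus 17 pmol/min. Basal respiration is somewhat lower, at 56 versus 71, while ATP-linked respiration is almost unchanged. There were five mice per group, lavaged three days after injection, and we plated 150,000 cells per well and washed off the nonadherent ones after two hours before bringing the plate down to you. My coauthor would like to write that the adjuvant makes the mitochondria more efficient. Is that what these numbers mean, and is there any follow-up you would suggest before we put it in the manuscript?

I wouldn't write that yet. Coupling efficiency is ATP-linked divided by basal respiration, so the increase simply reflects the lower leak. The likeliest explanation is different cells: many adjuvants deplete resident peritoneal macrophages and recruit monocytes and granulocytes, which washing only partly removes. The pattern also fits an inflated final reading after rotenone/antimycin, which is subtracted from basal and leak but leaves ATP-linked respiration unchanged.

I would suggest three checks:

1. Review the values and raw traces per mouse, since 5 pmol/min is near the noise floor and small errors shift the percentage considerably. If adjuvant traces end higher, an oxidative burst after FCCP and the inhibitors is possible. To check, rerun both groups, taking each background from matched wells without FCCP.
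2. Stain the lavage and adherent cells for F4/80, Tim-4, Ly6C, Ly6G and Siglec-F.
3. Repeat with sorted, matched populations if composition differs, normalizing to cell counts after the run.

If the final readings are similar, you could write for now that "adherent peritoneal cells from adjuvant-treated mice showed lower proton leak and similar ATP-linked respiration, possibly reflecting altered cell composition."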